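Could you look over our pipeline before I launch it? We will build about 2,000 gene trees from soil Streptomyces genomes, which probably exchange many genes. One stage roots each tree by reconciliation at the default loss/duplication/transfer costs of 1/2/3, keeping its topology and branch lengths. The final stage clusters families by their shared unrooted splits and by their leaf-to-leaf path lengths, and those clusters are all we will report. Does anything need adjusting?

Your settings are fine for this purpose. I would change them if you were going to interpret the roots, for instance to say which clade diverged first. In simulated prokaryotic families, a transfer cost of 5 gives better roots than 3, and heavy transfer pushes reconciliation roots toward the tips. Work that depended on rooting transfer-rich families would call for minimal ancestor deviation.

Your final stage, though, reads only unrooted splits and distances between leaves. Placing a root inserts a point on one branch. That branch still separates the same two sets of sequences, and its two pieces add up to its original length. Every split and every leaf-to-leaf distance is therefore the same wherever the root lands. Even a badly misplaced root would give you identical clusters.

Build the trees, let the rooting stage run at 1/2/3, extract the splits and path lengths, and cluster as planned. There is nothing to gain from a second rooting method or a cost comparison, so launch it as it stands.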